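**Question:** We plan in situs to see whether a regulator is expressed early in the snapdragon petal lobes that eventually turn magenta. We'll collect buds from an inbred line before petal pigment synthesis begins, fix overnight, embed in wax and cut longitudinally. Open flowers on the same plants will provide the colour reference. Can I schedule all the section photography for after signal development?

**Best answer:** Borrowing a reference from another specimen can mean that someone has dismissed the original too soon, as strong signals frequently endure processing. In older snapdragon petals, magenta and yellow can survive embedding and disappear only from dewaxing onwards, which makes photographs of sections in wax valuable.

But pigment has to be present at fixation to be retained, and your petals won't have made any. An earlier photograph would hold no colour boundary, so your open flowers are the appropriate guide to where colour will form.

Dewax and hybridize as usual, then do the photography together at the end. Identify the developing lobes by their anatomy and score expression in buds from several plants.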